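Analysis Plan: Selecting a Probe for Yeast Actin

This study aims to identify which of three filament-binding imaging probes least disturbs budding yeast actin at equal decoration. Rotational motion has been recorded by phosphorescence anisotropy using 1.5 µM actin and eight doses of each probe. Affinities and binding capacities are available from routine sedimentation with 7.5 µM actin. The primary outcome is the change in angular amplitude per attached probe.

The two datasets arose at different actin concentrations because each assay was optimized separately. Binding parameters may not transfer between them, even with depletion accounted for, and a probe binding half as much as assumed would appear twice as gentle.

We will therefore sediment every probe at all eight doses with 1.5 µM actin, scaling volumes fivefold and reproducing the spectroscopic labeling, stabilization, buffer and temperature. Amplitudes will be compared at equal measured probe-to-protomer occupancy. Because evidence on transferability is scant, each probe's prediction will be checked individually, and none will vouch for another.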